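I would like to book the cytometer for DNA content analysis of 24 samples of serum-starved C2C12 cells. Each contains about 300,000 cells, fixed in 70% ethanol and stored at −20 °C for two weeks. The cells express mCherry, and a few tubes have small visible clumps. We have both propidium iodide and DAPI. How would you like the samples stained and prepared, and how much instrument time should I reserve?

Please use DAPI, since mCherry can survive ethanol fixation and overlaps with propidium iodide. Reserve two hours on an instrument with a UV or 405 nm laser, which allows about three minutes per sample plus setup and cleaning. Two weeks in ethanol is fine.

Spin at 800 × g for five minutes and remove the ethanol carefully, as fixed pellets are loose. Wash twice in PBS with 1% BSA, then resuspend in 300 µL of PBS containing 1 µg/mL DAPI and 0.1% Triton X-100. Leave for 30 minutes at room temperature in the dark. You don't need RNase or a final wash. Keep cell concentrations similar, because differences can shift the peaks.

Pipette the clumpy tubes gently and pass every sample through a 35 to 40 µm strainer just before running. Recount any that lose much material and reduce their volume to match.

If possible, bring proliferating C2C12 cells fixed the same way to locate G1 and G2/M, plus an unstained aliquot. Acquire at low flow rate on a linear scale, exclude doublets using DAPI area against width, and aim for 10,000 to 20,000 singlets.

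If starvation lasted several days, some cells may have fused. Filtering and gating remove most myotubes, so your profiles will describe the remaining mononuclear cells.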